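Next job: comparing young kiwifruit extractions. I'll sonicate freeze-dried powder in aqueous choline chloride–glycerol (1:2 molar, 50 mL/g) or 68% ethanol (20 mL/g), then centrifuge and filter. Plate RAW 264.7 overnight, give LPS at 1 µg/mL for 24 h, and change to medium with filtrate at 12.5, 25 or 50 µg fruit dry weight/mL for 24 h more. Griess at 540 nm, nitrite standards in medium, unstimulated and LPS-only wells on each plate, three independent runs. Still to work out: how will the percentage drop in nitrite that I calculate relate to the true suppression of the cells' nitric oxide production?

The Griess reaction measures accumulated nitrite, so fruit ascorbate or phenolics could mimic suppression by disturbing colour development or scavenging nitric oxide. The doses limit this. At roughly 1% ascorbate by dry weight, the top dose supplies about 3 µM, most of which will oxidize during 24 hours in medium, against nitrite typically in the tens of micromolar. Phenolics at a few µg/mL at most might intercept some nitric oxide, but a large loss is unlikely, and extract colour should be negligible.

Solvent carryover also differs. The filtrates represent 20 and 50 mg fruit/mL, so the top dose contains 0.25% aqueous eutectic solvent or about 0.07% ethanol. Both are usually tolerated, making substantial cell loss unlikely, although matched vehicle wells and a viability reading would matter for interpreting a narrow difference between extractions.

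Nitrite from the first day could conceal suppression, but the medium change removes it. Provided the LPS-only wells receive the same change, all wells report the same second day, during which previously induced nitric oxide synthase remains active.

The percentage drop should therefore approximate the true suppression of nitric oxide output over that second day, with perhaps a slight overestimate from scavenging. The fraction converted to nitrate should be similar across wells and largely cancel. The calculation is 100 × (LPS-only − treated)/(LPS-only − unstimulated), and a nitrite spike into top-dose medium incubated without cells can confirm recovery. The result describes suppression in already activated cells.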